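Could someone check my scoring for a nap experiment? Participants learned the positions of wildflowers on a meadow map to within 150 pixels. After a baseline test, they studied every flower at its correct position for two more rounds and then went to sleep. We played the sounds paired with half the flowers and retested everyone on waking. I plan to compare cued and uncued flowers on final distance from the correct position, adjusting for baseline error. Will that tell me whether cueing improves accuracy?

A hasty rescoring against each person's baseline placements would count real learning as forgetting, so keep your plan.

Measuring movement from baseline is useful when loose training leaves people with slightly wrong locations and nothing corrects them before cueing. The baseline response then stands in for the memory that a cue presumably reactivates, and distance from the target can hide its preservation. Your participants, however, studied the correct map twice after baseline. Their earlier responses no longer tell you what they remembered at bedtime, and a flower that moved a long way may simply have been corrected.

Calculate error = sqrt((x − xs)² + (y − ys)²), where (x, y) is the final placement and (xs, ys) is the studied position. Model it with cueing condition and baseline error as predictors, allowing for repeated observations of participants and flowers. Report the adjusted difference with its confidence interval. Lower error for cued flowers indicates better accuracy. Just avoid calling the overall change since baseline an effect of sleep, because it includes the extra study.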